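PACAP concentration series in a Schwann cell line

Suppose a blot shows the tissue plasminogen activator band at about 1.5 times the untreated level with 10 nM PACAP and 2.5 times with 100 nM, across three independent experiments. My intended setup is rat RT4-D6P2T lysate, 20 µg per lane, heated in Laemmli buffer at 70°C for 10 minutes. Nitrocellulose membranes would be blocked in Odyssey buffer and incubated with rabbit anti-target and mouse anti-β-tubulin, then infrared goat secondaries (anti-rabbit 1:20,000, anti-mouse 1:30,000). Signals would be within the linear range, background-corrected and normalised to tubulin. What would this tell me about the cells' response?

If this result were misleading despite linear signals and steady tubulin, the error would most plausibly lie in what contributes to the band or in what the lysate leaves out.

The secondary antibodies could bind a lysate protein directly. To create this trend, however, that protein would have to migrate with tissue plasminogen activator (tPA), near 65–70 kDa, and itself rise with PACAP. That is unlikely with highly diluted secondaries and a Schwann cell line that makes no immunoglobulin. Constant extra signal would compress the fold changes.

Secretion is the other unseen step, because lysate contains only the tPA that cells retain or bind. Reduced release could raise the band without increased synthesis. Yet PACAP signals largely through cAMP, which can induce rat tPA transcription and generally favours secretion, so retention sufficient to give a 2.5-fold rise is the less likely explanation.

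The result therefore shows that PACAP increases cell-associated tPA protein in a concentration-dependent manner, by about 50% at 10 nM and 150% at 100 nM at the time sampled, most likely through increased expression. Two concentrations do not establish an EC50 or maximum, and a claim about released, active enzyme would require an activity assay on conditioned medium.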